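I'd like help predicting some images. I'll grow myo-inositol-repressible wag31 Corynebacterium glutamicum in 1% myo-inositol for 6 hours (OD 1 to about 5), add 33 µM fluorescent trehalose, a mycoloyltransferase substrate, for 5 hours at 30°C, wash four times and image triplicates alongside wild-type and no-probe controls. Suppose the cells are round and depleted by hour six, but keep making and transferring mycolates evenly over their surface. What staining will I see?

Fluorescent trehalose reports mycoloyltransferase activity in the cell envelope. These enzymes transfer a mycolate from trehalose monomycolate onto the probe, turning a water-soluble sugar into a fluorescent glycolipid that stays in the mycomembrane. Four washes remove most unreacted probe, so the remaining signal comes from transfer during the labelling period. The lipid can then move within the membrane, and a five-hour incubation gives an accumulated picture of incorporation.

One might wonder whether staining could simply reveal mycomembrane built before Wag31 ran out. The timing argues against that. The probe is absent during the first six hours and is added only once the cells are round and depleted, and it needs an enzymatic reaction to be retained, so old membrane does not light up merely by being there. Some pre-existing mycolate could serve as a donor, but in cells that keep making and transferring mycolates for five more hours, fresh material will continually feed that pool. A contribution from older donors would not change the pattern.

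You should see round cells with clear, fairly uniform fluorescence over the whole surface. In a midplane image, each will appear as a continuous ring around a darker interior, without polar caps. Widefield images may look more like discs with bright rims because they include light from the top and bottom of the cell. Dividing cells may also show a labelled septum, and places where two envelopes touch can look brighter.

Wild-type cells should appear as fluorescently outlined rods. Their poles and septa may be somewhat brighter, but five hours spans enough growth to label the side walls too, so expect less polar contrast than a short pulse would give. The no-probe controls should show only faint autofluorescence.

The even rings will indicate that mycolate transfer into the envelope continues after Wag31 depletion and the loss of rod shape.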